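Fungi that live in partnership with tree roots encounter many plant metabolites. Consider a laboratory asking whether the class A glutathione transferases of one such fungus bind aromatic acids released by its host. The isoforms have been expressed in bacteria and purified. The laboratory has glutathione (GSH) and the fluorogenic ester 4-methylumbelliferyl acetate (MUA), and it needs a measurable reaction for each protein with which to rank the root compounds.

The most useful reaction may be the one that lacks GSH. Fungal class A transferases can cleave MUA slowly without it, and supplying it stimulates certain isoforms while silencing others. A conventional screen that demands GSH dependence misses the latter group, although they are promising subjects for binding work.

Begin with parallel 200 µL reactions, one without GSH and one with 5 mM, each containing 30 mM Tris-HCl at pH 8.0, 2 µM protein and 200 µM MUA. Because GSH attacks the ester directly, pair each with its own protein-free blank. Excite at 355 nm and read at 460 nm once a minute for an hour. Unaided enzyme turns over only once every few minutes to half an hour, which explains the high protein concentration. An initial slope clearly above its blank in either condition counts as activity.

Validate slow reactions by testing a mock purification for bacterial esterase and confirming more than one product molecule per enzyme. Where GSH removes the signal, titrate it to separate suppression from masking by background. Then determine kcat and Km under both conditions with 10–800 µM MUA, since simultaneous increases can be invisible at a single concentration.

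Rank the root compounds in GSH-free reactions, varying substrate S up to 500 µM and ligand I up to 10 mM. Obtain Ki by comparing competitive inhibition, v = Vmax·S/[Km(1 + I/Ki) + S], with noncompetitive inhibition, v = Vmax·S/[(1 + I/Ki)(Km + S)]. Aromatic compounds may quench fluorescence, so test them against product standards.

When GSH fails to compete with MUA, the ester may bind elsewhere. Displacement of 8-anilino-1-naphthalenesulfonate is then an alternative (3 µM protein, excitation 385 nm, emission 475 nm), provided GSH displaces the dye. Some proteins suit neither approach.

Support for this behaviour comes from few species at one GSH concentration, and the proposed overlap of the MUA and GSH sites rests on kinetics. Each new fungus therefore needs both conditions tested.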